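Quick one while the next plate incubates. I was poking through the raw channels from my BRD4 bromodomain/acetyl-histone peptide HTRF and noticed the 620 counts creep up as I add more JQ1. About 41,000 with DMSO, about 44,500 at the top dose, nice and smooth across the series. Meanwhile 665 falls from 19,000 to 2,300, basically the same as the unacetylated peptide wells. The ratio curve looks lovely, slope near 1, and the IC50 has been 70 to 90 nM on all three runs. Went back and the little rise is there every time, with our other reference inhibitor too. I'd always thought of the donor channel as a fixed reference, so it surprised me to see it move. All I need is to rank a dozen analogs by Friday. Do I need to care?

No, that rise is what real FRET should do. While the complex is intact, some of the donor's energy goes to the acceptor instead of coming out at 620 nm. JQ1 separates the pair, so the donor gets that light back. A smooth increase of about 8.5% that mirrors the fall at 665, with two different inhibitors, fits that nicely.

The donor moves much less than the acceptor in percentage terms because only some donor molecules are in productive complexes, while the rest emit regardless. That's why it still works as a reference. Its effect on your IC50s is small and shared across the analogs, so keep using the ratio without any correction.

For Friday, I'd do the following:

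- Run each analog as a ten-point, threefold series in duplicate, with matched DMSO and incubation time. Starting at 10 µM should suit anything in JQ1's neighborhood.
- Keep JQ1 on every plate, and use the unacetylated peptide wells to fix the bottom of any incomplete curves.
- Repeat from fresh dilutions if there's time, and treat analogs within about twofold as tied unless their order reproduces.

Since you have the raw channels open, glance at 620 for each analog. The same gentle rise is reassuring, whereas a drop well below the DMSO value suggests quenching or precipitation at those doses, which I'd leave out of the fit.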